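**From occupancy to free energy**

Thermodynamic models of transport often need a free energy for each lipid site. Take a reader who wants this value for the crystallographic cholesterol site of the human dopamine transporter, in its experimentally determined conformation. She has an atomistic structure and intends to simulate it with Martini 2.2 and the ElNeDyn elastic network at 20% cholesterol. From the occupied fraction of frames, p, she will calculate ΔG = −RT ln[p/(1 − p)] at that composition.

The free energy describes whichever site geometry was sampled. In these transporter simulations, the core-facing tyrosine Y274 turns out into the membrane and cholesterol binding changes considerably, so the network alone does not give the intended ΔG.

Restrain Y274 inward during equilibration and production. Begin with V = ½k(x − x₀)², where x runs from its outermost bead to a core backbone bead it faces. Take x₀ from the structure mapped to beads, and try k near 1000 kJ/mol/nm². Plot x to confirm the orientation, and adjust k on that basis only. Calculate p and ΔG with and without the restraint.

A student might ask, "Why does it turn, and would the answer change what I do?" The cause is unsettled. The network links only backbone beads and may allow an artificial flip, or the exposed orientation may be a real state. Either way, a free energy for the core-facing state requires sampling that state. Put the restrained value into the model, identify it as core-facing, and report the unrestrained value beside it.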